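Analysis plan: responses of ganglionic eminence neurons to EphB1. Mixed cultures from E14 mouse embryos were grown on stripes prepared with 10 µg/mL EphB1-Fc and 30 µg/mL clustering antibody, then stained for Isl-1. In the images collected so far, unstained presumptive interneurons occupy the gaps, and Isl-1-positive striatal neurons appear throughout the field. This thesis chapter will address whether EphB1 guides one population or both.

Before classifying striatal neurons as unresponsive, we will test fivefold more protein, because a coating that repels interneurons can be too weak to stop their neighbors. The primary condition will be 50 µg/mL EphB1-Fc with 80 µg/mL antibody, run alongside the original recipe, each with matched Fc controls. For each population, soma densities will give preference as D_on/(D_on + D_off). Striatal values above 0.5, with controls near 0.5, will indicate accumulation, although arrest will require confirmation by imaging movement. The optimal dose is not established, so we will judge it from this comparison.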